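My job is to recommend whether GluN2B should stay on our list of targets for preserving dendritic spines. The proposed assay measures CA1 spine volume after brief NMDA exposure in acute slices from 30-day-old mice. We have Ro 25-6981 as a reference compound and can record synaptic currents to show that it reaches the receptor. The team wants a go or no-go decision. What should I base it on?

The reference compound could decide this recommendation by itself. In this preparation, Ro 25-6981 leaves shrinkage intact even at 30 µM, enough to halve synaptic NMDA receptor current. That would look like a well-engaged target with no benefit, and we would drop it. Yet the shrinkage does require GluN2B. It depends on agonist binding and the subunit's cytoplasmic tail, and it carries on when the pore is blocked. Our current recordings cannot certify that we have stopped that signal.

I need conantokin-G as the reference instead. It competes at the glutamate site of GluN2B and protects spines about as well as removing the subunit does.

I'll assign slices to 2 µM conantokin-G or vehicle, begin perfusion 40 minutes ahead of recording, and keep the treatment in every solution afterward. After baseline images, each slice gets 20 µM NMDA for 3 minutes. I'll revisit the same spines over the next hour and express their volume loss as a percentage of baseline. I expect around 15% in vehicle and only a few percent with the antagonist. That difference is the evidence the team needs.

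A target nomination needs a firm subunit assignment, and the selectivity of conantokin-G hasn't been fully mapped. I'll therefore budget for conditional GluN2B deletion in scattered CA1 neurons, followed by the same imaging. Deleting it throughout the animal is lethal.

This also affects how we judge later compounds. Ranking them only by current inhibition could promote ones that do nothing for spines, so spine volume has to remain our endpoint.

If conantokin-G and deletion both preserve volume, I'll recommend keeping GluN2B as a target for this form of shrinkage, even with a flat result from Ro 25-6981.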